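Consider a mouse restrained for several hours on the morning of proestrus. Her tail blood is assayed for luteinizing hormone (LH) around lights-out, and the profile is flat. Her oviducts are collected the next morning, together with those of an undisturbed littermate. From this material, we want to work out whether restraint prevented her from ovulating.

Most people would puncture each ampulla and read zero oocytes as no ovulation. But oocytes enter the ampulla, stay temporarily and move on. Barring losses, oocytes released equal those in the ampulla plus those beyond it. Earlier release shifts them into the second term, so a zero first term cannot establish a zero total. Evening LH cannot exclude earlier events either.

Therefore, tease open both entire oviducts, recording oocyte number and position. Oocytes further down, while control oocytes remain ampullary, suggest early ovulation. Score "no ovulation detected by collection" only when both oviducts are empty throughout.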